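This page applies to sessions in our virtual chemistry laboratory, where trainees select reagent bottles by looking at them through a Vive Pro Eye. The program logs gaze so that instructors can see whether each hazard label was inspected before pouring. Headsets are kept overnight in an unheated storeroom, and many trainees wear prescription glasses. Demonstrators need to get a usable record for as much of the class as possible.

1. Bring the headsets in and power them up early, because cold lenses fog. There is no established waiting time, so check for misting during wear.
2. **Turn the lower rubber flaps down every time a headset goes over glasses, and confirm that they stay down.** Frames can sweep them onto the lenses and block the infrared illuminators. Asking whether the trainee can see will not reliably detect this.
3. Calibrate with glasses in place. If unsuccessful, lift the headset off and repeat the first two steps, since many apparent eyewear problems are fixable. These remedies have not been formally tested, so note whether they help. A trainee's own contacts are the fallback.
4. Display head-fixed markers spanning the label positions and depths, because calibration can pass despite poor tracking. Ignore each marker's first half second, then compute the mean and standard deviation of angular error over one second. Inspect both eyes individually for error and repeated readings.
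5. Refit if labels cannot be distinguished, and space bottles generously, because glasses degrade tracking even when fitted well.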